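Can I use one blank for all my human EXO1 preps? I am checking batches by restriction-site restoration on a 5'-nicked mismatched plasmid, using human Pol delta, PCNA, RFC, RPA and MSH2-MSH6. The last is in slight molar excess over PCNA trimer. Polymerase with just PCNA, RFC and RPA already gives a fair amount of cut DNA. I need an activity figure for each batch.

Best answer: The natural choice is that polymerase-only lane, but it could make active batches look dead. With yeast proteins, a slight excess of Msh2-Msh6 over PCNA nearly eliminates Pol delta strand displacement, through PCNA interaction and independently of mispair binding. Yield recovers once nuclease is added. Use a blank containing everything except EXO1, including MSH2-MSH6, and subtract that. Check mobility too, since displacement leaves one slow, flap-bearing fragment. The yeast ratios are not established for human proteins, so titrate MSH2-MSH6 without nuclease and see whether extra PCNA reverses any drop.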